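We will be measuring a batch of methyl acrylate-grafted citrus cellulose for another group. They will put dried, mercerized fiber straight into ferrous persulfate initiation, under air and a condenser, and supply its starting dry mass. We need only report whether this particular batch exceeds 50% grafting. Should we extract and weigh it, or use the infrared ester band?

The air might raise eyebrows, but with their condenser it does not hurt the yield.

More striking is that reagents must penetrate a compacted solid. Restricted entry makes responsive material look unresponsive, as when an insect gland's wall excludes dye and its lipid seems missing. Without a day's reswelling in water, this fiber grafts poorly, probably because its pores are closed.

That misleads anyone asking what the fiber could achieve. You are asking what this batch contains, and a low figure would be true whatever caused it.

So weigh it as usual, because the infrared band needs calibration. Wash, Soxhlet-extract with acetone for 72 hours, dry, and report the gain as a percentage of starting mass. Your measurement needs no swelling control.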